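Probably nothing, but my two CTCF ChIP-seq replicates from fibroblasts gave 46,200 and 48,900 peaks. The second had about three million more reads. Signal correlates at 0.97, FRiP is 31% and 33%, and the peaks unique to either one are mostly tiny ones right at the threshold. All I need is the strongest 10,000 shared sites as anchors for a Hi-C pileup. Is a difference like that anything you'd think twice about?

No, those are very good replicates. A 6% difference in peak count is what you'd expect when one library is a little deeper, because the extra reads nudge marginal sites over the threshold. Your strongest 10,000 will be essentially unaffected, so there's no need to downsample or sequence more.

I'd take the peaks found in both replicates, remove blacklisted regions, and rank them by mean normalised signal or by signal in a pooled call. IDR is a good alternative if you want a formal criterion for the methods section, but it should give much the same list at the top.

For the pileup, the step worth your time is motif orientation. Scan about 50 bp either side of each summit with the JASPAR CTCF matrix, centre the anchor on the best match, and record its strand. Most of these sites will have a clear motif, and if you need exactly 10,000, drop those without one before taking the top of the list. For a pileup on single sites, flip the minus-strand ones, or the directional stripe will average into a symmetrical pattern. For loops, pair convergent sites roughly 100 kb to 1 Mb apart. Divergent pairs at matched distances make a useful comparison, as they should show much weaker enrichment.

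In cooltools or coolpup.py, a balanced matrix at 5 or 10 kb resolution with flanks of 100 to 200 kb is a sensible start, using 10 kb if the Hi-C is shallow. Plot observed over expected to remove distance decay, and keep only the strongest anchor where several fall in one bin, so the same contacts aren't counted twice.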